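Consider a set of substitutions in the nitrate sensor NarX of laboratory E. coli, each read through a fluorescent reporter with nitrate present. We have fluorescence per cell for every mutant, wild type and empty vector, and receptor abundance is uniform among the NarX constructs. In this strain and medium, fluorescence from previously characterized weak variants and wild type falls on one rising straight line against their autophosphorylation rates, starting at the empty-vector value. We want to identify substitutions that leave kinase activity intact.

Use the fluorescence directly, and score wild-type readings as retained activity.

To see why, write output as F = B + g(k), where B is background and k is kinase activity. If g flattens before wild-type activity is reached, very different rates give identical outputs, and only a direct autophosphorylation assay separates them.

Here the characterized variants establish that g(k) = ck across the relevant range. The constant cancels, giving

k(mutant)/k(wild type) = [F(mutant) − B]/[F(wild type) − B].

A ratio near one, with a narrow confidence interval, therefore supports normal activity under these conditions.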